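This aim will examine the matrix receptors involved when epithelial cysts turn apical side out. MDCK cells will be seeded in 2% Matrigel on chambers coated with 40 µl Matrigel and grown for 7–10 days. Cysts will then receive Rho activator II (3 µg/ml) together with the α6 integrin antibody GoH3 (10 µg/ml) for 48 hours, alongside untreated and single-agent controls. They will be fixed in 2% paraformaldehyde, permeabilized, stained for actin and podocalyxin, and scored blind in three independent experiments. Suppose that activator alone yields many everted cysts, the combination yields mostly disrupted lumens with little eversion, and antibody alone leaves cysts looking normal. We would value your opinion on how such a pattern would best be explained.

Let's start with what we actually score. Podocalyxin and dense actin mark apical membrane, so a normal cyst has an inner ring, an everted one has an outer ring, and a disrupted one has irregular internal staining. If α6 played no part, we would expect the combination to look like activator alone. Instead, the cysts still lose their normal lumens but rarely end up apical side out.

Could the antibody be failing to arrive, or acting on something else? Matrigel is permeable to IgG, the overlay is dilute, and 48 hours is ample for reaching the outward-facing basal surface. GoH3 is a well-established α6 blocker that recognizes the canine protein. Failure to arrive would also leave eversion unchanged. A nonspecific effect would have to suppress most eversion while sparing untreated architecture, which is unlikely at 10 µg/ml, and a matched rat IgG would check it.

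Could we be hiding an outer signal? GoH3 binds a different protein, so it should not mask podocalyxin. If our secondary antibody recognized the bound rat IgG, we would get extra outer staining and overcount eversion, which is the opposite of what we see. Actin gives us an independent view as well.

The best explanation is therefore that Rho activation disrupts the lumen even when α6 is blocked, while progression to eversion needs α6-mediated engagement with laminin. A plausible mechanism is that cells use that grip to move and rearrange, and stall at a disrupted stage without it. Antibody alone leaves established cysts normal because their junctions and other matrix receptors are enough for maintenance. We cannot tell α6β1 from α6β4 with GoH3, and we would need live imaging to establish that the disrupted lumen is an intermediate and whether eversion is blocked or just delayed.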